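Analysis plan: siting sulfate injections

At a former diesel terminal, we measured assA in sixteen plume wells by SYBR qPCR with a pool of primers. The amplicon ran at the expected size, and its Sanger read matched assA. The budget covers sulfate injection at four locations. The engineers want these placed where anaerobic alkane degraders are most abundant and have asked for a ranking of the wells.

Before ranking, deep-sequence products from high-count, low-count and uncontaminated site wells, including every shortlisted location. Pooled primers can amplify unrelated genes that SYBR counts and that gels and Sanger reads miss, so the top well may simply yield the most off-target product.

Identify reads against a general nucleotide database. Multiply each count by its fraction of target reads, with and without unresolved reads as target, treating this only as a sensitivity check. Shortlist wells that remain clearly above the uncontaminated ones. If fractions are low or that contrast vanishes, redesign the primers around confirmed local sequences and retest.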